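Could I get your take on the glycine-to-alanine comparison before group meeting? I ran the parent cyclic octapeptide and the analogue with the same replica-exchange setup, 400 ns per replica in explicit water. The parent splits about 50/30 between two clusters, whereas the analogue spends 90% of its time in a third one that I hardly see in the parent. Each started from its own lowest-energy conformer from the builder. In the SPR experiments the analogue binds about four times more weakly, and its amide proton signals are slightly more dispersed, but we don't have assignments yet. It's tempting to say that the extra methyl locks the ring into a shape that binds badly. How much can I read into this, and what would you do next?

Your explanation is plausible, but I'd present it as a hypothesis. Each peptide started from a different conformer, so the contrast could reflect trapping, even with replica exchange. Fourfold weaker binding is only about 0.8 kcal/mol, which a methyl clash with the target could also explain. The amide dispersion hints at more order without identifying a shape.

I'd work in this order:

1. Before the meeting, plot the glycine's phi angle in each parent cluster. Positive values, which L-alanine disfavours, would give you a mechanism, particularly if the third cluster has negative phi.
2. Cluster both trajectories together on shared backbone atoms. Check whether the dominant clusters resemble the starting structures, and inspect omega angles, alanine chirality and replica round trips. Look for repeated psi transitions too, since leaving a ring conformation can require neighbouring psi angles to flip together.
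3. Restart each peptide from the other's dominant conformer. This is the key sampling test, since new seeds alone can share a trap: populations should return to within roughly ten percentage points. If they don't, raise the top temperature, extend the runs or bias the slow torsions with metadynamics.
4. Get TOCSY and ROESY assignments, then compare distances and couplings with both ensembles.
5. If the glycine favours positive phi, try the D-alanine analogue. Recovered binding would support your explanation.

For the slide, I'd say: "Preliminary simulations suggest that alanine shifts the ring's conformational preference, which may contribute to weaker binding."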